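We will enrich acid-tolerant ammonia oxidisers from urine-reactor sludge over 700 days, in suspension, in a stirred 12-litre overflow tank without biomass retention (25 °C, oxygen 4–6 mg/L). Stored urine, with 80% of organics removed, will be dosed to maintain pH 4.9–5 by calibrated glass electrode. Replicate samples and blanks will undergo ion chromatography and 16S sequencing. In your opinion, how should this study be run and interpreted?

One question is whether cells could shelter in aggregates with near-neutral interiors. That would require a sustained hundredfold drop in proton concentration, yet solutes cross a 100 µm floc in roughly ten seconds, and ammonia oxidation produces acid, making active interiors more acidic. Stored urine has little urea left to generate alkali, while high oxygen and depleted organics limit denitrification. Without biomass retention, large granules are also not favoured, so I would discount this.

Nitrite matters more. Urine's alkalinity supports oxidation of about half its ammonia, so a feed of roughly 3 g N/L could yield up to 1.5 g N/L of nitrite. About 2% is nitrous acid at pH 5, or up to 30 mg N/L, which is strongly inhibitory to ordinary nitrifiers. Some will decompose chemically to nitrate and nitrogen oxides. Because dosing follows acid production, inhibition automatically slows the feed and protects against washout, although an aeration or dosing interruption could still cause a prolonged setback.

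I would run it as planned, logging feed volume, venting the off-gas, removing wall growth and occasionally checking floc size. Analyse filtered samples promptly to limit nitrite loss. At an illustrative 1.2 litres daily, 700 days gives 70 volume changes, ample to remove nongrowing inoculum. Sustained ammonium conversion with an enriched ammonia-oxidiser lineage would demonstrate growth at pH 5, at a net rate roughly equal to the dilution rate. Interpret this as selection for both acid and nitrous acid tolerance, and do not take nitrate alone as evidence of nitrite-oxidising bacteria.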